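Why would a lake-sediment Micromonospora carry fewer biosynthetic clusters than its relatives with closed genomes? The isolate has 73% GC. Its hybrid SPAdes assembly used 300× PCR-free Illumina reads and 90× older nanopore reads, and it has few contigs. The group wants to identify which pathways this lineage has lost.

Start with the reads. Mean depth hides local shortages, and at extreme GC even PCR-free libraries can barely represent some regions. Hybrid SPAdes makes its graph from these reads, using long reads chiefly to choose paths. Sequence outside the graph can therefore stay missing, sometimes more than a tenth of a genome this rich in GC. Omitted clusters then resemble evolutionary losses.

It follows that you need contigs built independently. Assemble the nanopore reads with Canu, subsampling to check that size and contiguity have levelled off. Older nanopore reads leave indels that disrupt gene prediction, so polish with Illumina reads using Pilon.

For long-read length L and hybrid length H, calculate the excess as (L − H) / H, discounting contaminants and duplicated ends. Annotate both assemblies and match clusters by nucleotide alignment. Finally, map raw long reads to a relative carrying each missing cluster, and accept a loss only when they agree with the long-read assembly.

Evidence is limited and mixed across labs, with near-complete hybrids possible at 30–68% GC, so measure your own discrepancy.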